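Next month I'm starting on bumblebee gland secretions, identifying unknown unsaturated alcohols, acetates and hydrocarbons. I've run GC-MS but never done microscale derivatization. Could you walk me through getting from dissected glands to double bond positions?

Dimethyl disulfide (DMDS) handles monoenes in all three classes. Practice first on a microgram of oleyl acetate, which should give m/z 173, 231 and 404.

1. Extract each bee's glands in 100 to 200 µL hexane overnight in the freezer, then remove the tissue. Use glass with PTFE-lined caps and include a blank.

2. Run the untreated extract with an alkane series for chain lengths, compound classes and retention indices.

3. In a hood, mix 20 µL extract, 50 µL DMDS and 5 µL iodine in ether (60 mg/mL). Cap tightly and hold at 40 °C overnight.

4. Add 200 µL hexane, decolorize with 5% sodium thiosulfate, dry the upper layer over sodium sulfate and concentrate to about 20 µL.

5. Inject splitless on a 5% phenyl column, finishing at 320 °C with a long hold for heavy alkenes. Male labial gland samples may need diluting.

6. Find two strong fragments summing to the parent mass plus 94. A plain alkyl end gives 61 for one carbon, plus 14 per additional carbon. An alcohol adds 16, while an acetate adds 58 and readily loses 60.

If alcohol adducts tail, silylate afterward with BSTFA. Polyenes and terpenes give messy products, so match those against standards, which you'll also need to assign double bond geometry.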